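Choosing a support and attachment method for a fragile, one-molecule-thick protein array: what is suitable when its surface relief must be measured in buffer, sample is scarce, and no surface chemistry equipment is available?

Use freshly cleaved mica with simple adsorption, which is atomically flat and needs no chemistry. Glue down a 3 mm disc, apply 3 to 5 µL at about 0.05 mg/mL, and leave it covered and humid for 20 minutes. Rinse gently, never let it dry, and image at 100 pN or less.

If the protein has a His tag, keep it and start in 20 mM MES, pH 6.5, 150 mM KCl. The partly charged tag can act as a flexible tether and may preserve curvature that direct adhesion flattens. Otherwise, use 20 mM HEPES, pH 7.5, 150 mM KCl and 10 mM magnesium chloride.

- If nothing sticks, lower the KCl and, for His tags, try pH 6 before magnesium. Then try 1 to 2 mM nickel chloride, though this can aggregate His-tagged protein.
- If patches still slide, coat the mica with 0.01% poly-L-lysine and rinse, accepting a rougher background.
- If mica distorts the array, a vesicle-deposited lipid bilayer is gentler, with about 5% Ni-NTA lipid for His-tagged protein.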